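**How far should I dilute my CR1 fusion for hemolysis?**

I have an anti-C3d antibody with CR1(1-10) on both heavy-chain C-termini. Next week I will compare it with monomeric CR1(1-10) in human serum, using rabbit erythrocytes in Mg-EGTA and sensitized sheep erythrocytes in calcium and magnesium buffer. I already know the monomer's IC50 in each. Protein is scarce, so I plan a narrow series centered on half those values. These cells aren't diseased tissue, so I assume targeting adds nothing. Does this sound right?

**Best answer:** Half is a sensible center for the sheep cells, which report the classical pathway. For the rabbit cells, center on about one-ninth of the monomer's molar IC50 and widen the series to reach both plateaus.

In alternative-pathway assays, this format tends to be roughly 6 to 12 times as potent as the monomer, so your narrow series could miss the midpoint. Dismissing targeting does not make the units additive. Once one CR1 binds clustered C3b, its tethered partner can probably catch a neighbor. Classical convertases are built on C4b and show no similar boost.

Rerun the monomer on each plate at the same serum dilution. Report monomer IC50 divided by fusion IC50 separately for each pathway, using moles of intact protein. If the rabbit-cell ratio is only 1 to 3, look for clipping, however good the sheep-cell result is.

The mechanism is inferred, and the range comes from one protein family. An untargeted bivalent Fc fusion and a single-CR1 fusion would let you check whether valency explains your gain.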